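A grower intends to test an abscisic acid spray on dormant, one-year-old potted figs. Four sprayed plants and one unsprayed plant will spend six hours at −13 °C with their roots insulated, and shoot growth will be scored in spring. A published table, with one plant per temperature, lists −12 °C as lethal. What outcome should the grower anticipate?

The design borrows its background value instead of measuring it. If a background taken as nil is really positive, the effect under study inherits it. Thus brain scans that assume no signal from cerebrospinal fluid exaggerate blood flow in the adjacent cortex. Here the overlooked background is natural frost survival, and the spray inherits it. Were that survival 50%, an inactive spray would typically appear to save two figs.

The grower should allow for survivors regardless of treatment. One dead plant sets an upper confidence limit of 95% on survival, and one more degree of frost is no verification. Two sprayed survivors against a single dead control would not indicate protection (one-sided p = 0.6). Size the concurrent control group for partial survival, randomising at least six figs to each arm, or about 26 to detect a rise from 50% to 90%.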